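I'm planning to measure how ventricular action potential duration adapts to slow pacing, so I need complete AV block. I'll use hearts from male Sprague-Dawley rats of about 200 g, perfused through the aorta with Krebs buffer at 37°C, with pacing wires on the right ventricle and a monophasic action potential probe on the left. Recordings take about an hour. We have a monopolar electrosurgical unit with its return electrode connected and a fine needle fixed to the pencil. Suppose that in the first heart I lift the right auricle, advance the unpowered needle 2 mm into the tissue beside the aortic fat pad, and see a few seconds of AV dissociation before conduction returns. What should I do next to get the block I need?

Those few seconds of dissociation tell you something useful. The fat pad marks the approach to the AV node and His bundle, and in a rat this size the target is only around a millimetre across. An unpowered needle disturbs little beyond the tissue it presses, so its tip is probably on or beside the pathway. Conduction returned because the cells were only briefly stunned.

Could the block have been a coincidence? Poor perfusion or cooling would usually slow conduction progressively, and would hardly begin with needle entry and clear in seconds. Traction on the auricle is possible, but the timing favours the tip. Further poking would sacrifice that position, and bruised tissue could recover during your hour of recording.

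Heat should give a more durable lesion. Raising ten cubic millimetres of tissue from 37°C to about 65°C takes roughly one joule. Even allowing for substantial losses into buffer, several watts can supply that in a second or two. Conduction of heat over a millimetre and cooling by coronary flow each take several seconds, so a brief burst should outrun both and stay local. A long burn would spread towards the septum and aortic root, where a hole would compromise perfusion.

The left ventricular recording site is several millimetres away, so a small lesion should barely warm it. A slow escape rhythm is what you want, and your pacing wires cover any pause. The return electrode is already connected, and will complete the circuit provided it contacts the preparation or its buffer.

Hold the needle exactly where it produced dissociation and apply coagulation current, starting around 5 to 10 W for one to two seconds, repeating briefly only if conduction returns. Disconnect the recording amplifier and stimulator during the burst. Then watch for ten minutes to confirm that the atria and slower ventricles beat independently before collecting data. I am fairly confident this will give lasting block, though the power setting is an estimate that depends on your unit.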